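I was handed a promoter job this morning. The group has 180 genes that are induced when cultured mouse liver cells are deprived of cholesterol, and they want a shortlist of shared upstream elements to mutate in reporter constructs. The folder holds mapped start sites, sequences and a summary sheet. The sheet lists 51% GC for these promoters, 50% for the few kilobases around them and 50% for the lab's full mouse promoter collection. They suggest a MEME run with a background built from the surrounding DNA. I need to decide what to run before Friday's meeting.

A motif finder judges a pattern by how surprising it is under the background model. That causes trouble when promoters are unusually AT-rich. A background built from similar DNA expects many short AT-rich words, so real sites with modest enrichment can be lost in the search. For such a set, I would search under both local and genome-wide promoter backgrounds, pool the candidates and control for composition afterwards.

These promoters, though, are 51% GC, and both possible backgrounds are 50%. There is no shared AT bias to hide anything, and switching backgrounds would change little. The suggested run is appropriate, so I will use one background.

First, I will remove recent duplicates, because copied promoters can make shared ancestry look like shared regulation. I will build the background from the surrounding DNA and run MEME on the 200 bases upstream of each start site, then on 500. The short window comes first because extra sequence can dilute a signal. If one motif dominates, I will mask it and repeat, masking the same length in the controls.

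Next, I will scan with the candidates and with known matrices. SREBP and NF-Y sites are established in cholesterol-regulated promoters, so they give me a check on my settings.

I will then test each candidate, correcting for the number of motifs. For position, I will compare k proximal sites with m sites in an equally long adjacent upstream window, using a one-sided binomial test with k + m trials and probability 0.5. For enrichment, I will make 10,000 dinucleotide-preserving shuffles and take p as the fraction reaching the observed count. For conservation, I will compare site bases with other promoter bases by a one-sided rank-sum test.

Motifs passing all three go at the top of Friday's shortlist. I will plot the positions of the others before dropping any.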